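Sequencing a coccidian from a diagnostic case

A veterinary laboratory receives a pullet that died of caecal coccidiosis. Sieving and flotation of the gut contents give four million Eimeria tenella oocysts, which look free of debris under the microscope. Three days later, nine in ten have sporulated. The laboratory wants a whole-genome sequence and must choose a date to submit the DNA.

Choose a date a little over five weeks after harvest. A microscope cannot reveal chicken and bacterial DNA, and an extract made now may leave most of the parasite genome unread. Keep the suspension shaking in 2% potassium dichromate at about 21°C. By week five, the same sequencing effort can give roughly ten times the nuclear depth available at the end of sporulation, probably because foreign DNA breaks down while the oocysts protect their own. Freezing would be expected to stop that process. Organelles are no reason to hurry, since they supply only around a twentieth of parasite DNA.

After storage, wash away the dichromate, break the oocysts with 0.5 mm glass beads and extract. A million sporulated oocysts hold about 0.5 µg of DNA, so this sample can supply about 2 µg. A much larger yield points to contamination, whatever the absorbance ratios.

The best storage time is not established. To find it for your material, measure parasite nuclear copies per nanogram by qPCR each week, and proceed once they stop rising.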